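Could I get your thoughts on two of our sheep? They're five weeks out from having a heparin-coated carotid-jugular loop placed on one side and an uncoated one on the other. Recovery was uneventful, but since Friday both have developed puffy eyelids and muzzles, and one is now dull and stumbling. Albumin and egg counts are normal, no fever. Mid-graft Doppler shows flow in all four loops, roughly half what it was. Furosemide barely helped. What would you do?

I'd treat this as venous hypertension of the head and get your vet out now, because the dull sheep may have cerebral edema. The likeliest cause is narrowing at or below the venous anastomoses, from intimal hyperplasia or, less often, thrombus. With both jugulars involved, shunt blood is forced toward the head with no normal side to drain it, which furosemide won't fix. Collateral drainage varies and this may not hold in your sheep, so confirm it by scanning. Mid-graft flow doesn't exclude it.

Scan both venous anastomoses and follow the jugulars from jaw to thoracic inlet. Look for thrombus, a focal doubling of velocity and especially reversed flow above the graft. If the veins are open but distended all the way down, check for right heart failure or central obstruction.

Keep their heads raised, and avoid neck wraps, jugular puncture and further diuretic. If congestion is confirmed, ligate the worse shunt, or both, preserving the jugulars. Angioplasty is an alternative if immediately available, and may be needed if the native veins are narrowed. Thrombus may warrant anticoagulation once the vet has weighed the risk of brain hemorrhage.

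If the stumbling sheep can't be relieved today or worsens, I'd euthanize her and examine the brain for edema, infarcts and listeriosis, taking the grafts with their veins attached. Thiamine is reasonable meanwhile. Scan the remaining sheep now and weekly, with prompt veterinary review of bilateral narrowing even in a bright animal. Report both cases, and switch future implants to one side.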